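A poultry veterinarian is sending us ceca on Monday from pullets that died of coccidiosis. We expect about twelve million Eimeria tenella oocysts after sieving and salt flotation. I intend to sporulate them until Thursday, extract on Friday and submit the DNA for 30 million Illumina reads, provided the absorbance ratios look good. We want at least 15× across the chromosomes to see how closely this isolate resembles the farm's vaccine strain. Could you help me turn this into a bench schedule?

A Friday extraction could give you plenty of apparently clean DNA and a run with almost no Eimeria in it. Absorbance cannot distinguish parasite DNA from chicken or bacterial DNA. Move the extraction to about five weeks after harvest, which can give around forty times the nuclear coverage of fresh material. Most of that gain comes well after sporulation, probably as foreign DNA decays.

1. On Monday, clean the oocysts and suspend them in 2% potassium dichromate at about 21°C with agitation.
2. On Thursday, check that about 90% have sporulated.
3. Leave them incubating until week five. Do not freeze them, since that should stop the decay. If pressed, expect roughly two-thirds of the coverage after a little over two weeks. Waiting carries no meaningful organellar cost, because nuclear copies multiply during sporulation too, leaving organelles at about 6% of parasite DNA.
4. Extract a small aliquot weekly and measure parasite nuclear copies per nanogram by qPCR. Proceed when the value levels off. The five-week figure rests on thin evidence, so this check matters for a field isolate.
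5. Wash away the dichromate. Bleaching is sensible here, but it is not known to replace storage.
6. Break the oocysts with 0.5 mm glass beads, beginning with three 30-second bursts, and extract.
7. Compare the yield with 0.5 µg per million sporulated oocysts, or about 6 µg for your whole harvest. Much more suggests foreign DNA.
8. Run a shallow pilot and calculate depth as reads × trimmed read length × nuclear mapping fraction ÷ 53 Mb. Your 30 million reads might give about 18× after storage, but let the pilot decide the order, because even aged material can map poorly.
9. After the full run, check the mapped fraction and classify the unmapped reads before comparing the isolate with the vaccine strain.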